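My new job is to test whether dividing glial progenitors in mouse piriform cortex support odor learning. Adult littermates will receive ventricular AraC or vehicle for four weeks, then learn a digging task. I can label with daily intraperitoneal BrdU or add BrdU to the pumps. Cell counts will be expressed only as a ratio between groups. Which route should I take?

The obvious objection, that injections miss some divisions, matters little when I need only a ratio.

I'm more concerned that these cells divide a long way from the outlet. Tissue can dispose of a chemical faster than it spreads, leaving remote cells undosed.

In rats, ventricular BrdU and AraC work near the ventricles but apparently miss lateral regions such as the medial amygdala, probably for that reason. Mouse piriform cortex is also lateral, so I suspect the same, without knowing. I could end up with empty sections and a false claim that learning needs no new glia.

I'll inject both groups daily throughout, trying 50 mg/kg first and raising it only if counts are unreliable and body weight holds. That won't help AraC get there, so I'll first compare AraC and vehicle counts in piriform cortex and beside the ventricle. If only ventricular-side counts drop, I'll try local infusion, and verify cortical knockdown before training any mice.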